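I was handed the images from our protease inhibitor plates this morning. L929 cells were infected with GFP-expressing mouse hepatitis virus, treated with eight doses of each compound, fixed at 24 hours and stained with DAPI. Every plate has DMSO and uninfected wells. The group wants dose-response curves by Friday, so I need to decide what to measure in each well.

I should find syncytia as clusters of DAPI-stained nuclei, without reference to GFP, and report them beside GFP area and cell number. This virus fuses and kills cells, and dying cells quickly lose fluorescence, so by 24 hours some syncytia may be attached but dark. If I required green signal, I would call their nuclei uninfected. That would probably affect DMSO wells most, making our compounds look weaker. I will choose clustering cutoffs that recover hand-marked syncytia but almost nothing in equally dense uninfected wells, then overlay GFP to see how many are dark.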